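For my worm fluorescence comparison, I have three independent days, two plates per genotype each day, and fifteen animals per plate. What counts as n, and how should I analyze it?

Your n is three independent experiments, assuming each day used separately grown animals. The 90 worms per genotype make each day's estimate more precise, but animals sharing a plate or an imaging session aren't independent replicates.

For two genotypes, I'd analyze it this way:

1. Measure one background-subtracted value per animal, using the same region and settings, ideally blind to genotype. Check for saturation and apply the same exclusion rules throughout.
2. Take logs of the intensities, since day effects usually scale the signal and you probably want a fold change.
3. Average the fifteen animals on each plate, then the two plates, giving one value per genotype per day.
4. Run a two-tailed paired t-test on those three pairs. Pairing by day removes shared variation, such as laser drift.
5. Back-transform the mean difference and its 95% confidence interval to report a fold change.

With more than two genotypes, use ANOVA on the daily means with day as a block, followed by Dunnett's comparisons against the control. A mixed model with genotype fixed and random effects for day, day by genotype, and plate is useful for unbalanced data, but adds little to your balanced design.

Avoid setting each day's control to 1 and then running an ordinary unpaired test, because the control then has no variance. A Wilcoxon test won't help either, as three pairs can never reach two-sided significance at 0.05.

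Plot individual worms faintly, colored by day, with the daily means on top and lines joining each pair. The legend could read, "n = 3 independent experiments, each with two plates of 15 animals per genotype."

With only two degrees of freedom, a modest real effect can miss significance. If you need more precision, extra days help more than extra worms, but decide how many before collecting them.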